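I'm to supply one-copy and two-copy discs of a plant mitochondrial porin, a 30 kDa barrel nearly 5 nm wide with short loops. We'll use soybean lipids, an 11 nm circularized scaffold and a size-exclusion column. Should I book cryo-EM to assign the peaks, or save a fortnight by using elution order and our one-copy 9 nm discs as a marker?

The quicker route rests identity on mobility, and distinct species can move alike. When the protease SPRTN trims a histone's tail, the product can run with the intact protein and pass for uncut. My two-copy discs might likewise pass for singles, and I'd hand over the wrong tube.

With a similar channel, two-copy discs elute after one-copy discs and alongside singles from a smaller scaffold, probably because the added barrel replaces lipid within the closed belt. For this porin that's only a suspicion, but two barrels would span my roughly 9 nm bilayer.

I'll book the microscope, keep the peaks separate, and count barrels in each one's class averages. On a calibrated gel, twice the porin-to-scaffold molar ratio should agree with those counts.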